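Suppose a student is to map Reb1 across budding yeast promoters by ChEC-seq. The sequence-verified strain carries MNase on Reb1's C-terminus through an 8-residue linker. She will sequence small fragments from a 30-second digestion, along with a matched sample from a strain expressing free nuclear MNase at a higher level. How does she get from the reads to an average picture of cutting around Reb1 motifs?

Each fragment end records a cut, so start by counting ends at every base.

Those counts reveal binding only if the tethered enzyme cuts. Shortening the linker from 33 to 8 residues can remove detectable cleavage, which is why an untried short fusion is first compared with the long fusion and free MNase. Here the protein is budding yeast Reb1, whose C-terminal pattern is essentially the same at both lengths. She can proceed directly.

Counts grow with sequencing depth. With N mapped fragments and a genome of G bases, multiplying each count by G/N puts libraries on a common scale.

MNase also cuts accessible DNA without being targeted there. The free enzyme measures that contribution, so at base x:

Signal(x) = Reb1 ends(x) × G/N(Reb1) − free ends(x) × G/N(free).

Motifs lie on both strands, and pooling them unturned would blur any asymmetry. She should therefore orient them all alike and average the signal over 100 bp windows centred on them, expecting cuts almost entirely upstream of strong motifs.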